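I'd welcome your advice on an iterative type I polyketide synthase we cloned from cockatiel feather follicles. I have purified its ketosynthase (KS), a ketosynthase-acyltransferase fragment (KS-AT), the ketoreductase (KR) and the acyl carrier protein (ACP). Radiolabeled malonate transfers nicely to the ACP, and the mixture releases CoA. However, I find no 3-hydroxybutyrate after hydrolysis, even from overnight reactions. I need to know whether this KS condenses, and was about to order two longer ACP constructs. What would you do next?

Before ordering constructs, get some *E. coli* holo-ACP and assay it beside your cockatiel carrier. A detached ACP can be loaded and still give no product with an active KS, whatever linker or incubation you try. The bacterial carrier may work because it evolved to find separate partners. That explanation is unproven and the precedent is just one bird enzyme, although yours is a promising relative.

Neither of your positive signals demonstrates contact with the KS. Labeling can reflect self-malonylation, so repeat it without AT. CoA release can reflect hydrolysis by the AT, so measure it without ACP.

First, check both carriers for phosphopantetheine by mass spectrometry and equalize their holo concentrations. Confirm that each is loaded and that the KS becomes acetylated. Your lone KS may need added AT, or acetyl-ACP and malonyl-ACP prepared from apo-ACP with Sfp and the corresponding acyl-CoAs.

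Next, combine either carrier at 100 µM with 5 µM KS or KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH. Work in 50 µL of 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Include no-KS and cerulenin controls, plus a KS cysteine-to-alanine mutant to expose contaminating host synthases.

After three hours at room temperature, hydrolyze in 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract with ethyl acetate, dry the extract and silylate it. Run GC-MS against authentic 3-hydroxybutyrate.

If only the bacterial carrier yields product and the controls suppress it, your KS is competent and the excised ACP is implicated. You can claim one condensation, though the natural rate and final pigment remain open.

If neither yields product, withhold judgment. Test the KR on each acetoacetyl-ACP and consider leaving the ACP attached. Your KS fragment could also be the problem, so try the full-length enzyme.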